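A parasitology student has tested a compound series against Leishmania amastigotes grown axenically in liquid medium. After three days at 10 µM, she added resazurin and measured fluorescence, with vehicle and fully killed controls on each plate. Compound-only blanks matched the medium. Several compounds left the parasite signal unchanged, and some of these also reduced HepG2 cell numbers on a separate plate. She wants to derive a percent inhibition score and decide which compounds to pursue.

Scale each well directly between the vehicle and killed controls. The justification follows from how the signal is made. Living parasites reduce resazurin, so within the linear range, fluorescence is F = B + kL, where B is background, L is the number of metabolically active parasites and k is a constant. The killed control gives B, and vehicle gives B + kL₀. Subtraction and division yield inhibition = 100 × (vehicle − test)/(vehicle − killed) = 100 × (1 − L/L₀).

An extra term is needed when an assay counts parasites inside host cells that must clear them, as appears to happen with Plasmodium vivax hypnozoites in hepatocytes. There, the count includes damaged parasites awaiting removal. A host-toxic dose can stall removal and make an active compound look inactive, so toxic wells deserve retesting at lower doses.

These amastigotes grow axenically. No host cell is present, and the signal does not depend on clearance. The HepG2 result bears on safety but cannot conceal activity in the parasite plate. She should confirm the strong, nontoxic inhibitors by dose response and set aside compounds that left fluorescence unchanged.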